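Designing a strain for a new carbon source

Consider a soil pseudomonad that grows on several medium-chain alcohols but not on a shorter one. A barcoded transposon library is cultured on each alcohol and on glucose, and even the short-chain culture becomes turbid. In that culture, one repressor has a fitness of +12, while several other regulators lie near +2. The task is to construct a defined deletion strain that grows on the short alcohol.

When most mutants cannot grow, even feeble growth earns a huge score, so deleting the leader may not suffice. A second repressor may restrict another step, and single insertions cannot test combinations.

Among regulators with fitness above 1 and t above 4, seek one strongly enriched on related alcohols, neutral on glucose, and adjacent to complementary catabolic genes that score negatively. Delete it and the leader, separately and together, in the first round, since the partner may do nothing alone. Evidence for such pairing is limited, so compare growth curves and keep the double only if it beats both singles.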